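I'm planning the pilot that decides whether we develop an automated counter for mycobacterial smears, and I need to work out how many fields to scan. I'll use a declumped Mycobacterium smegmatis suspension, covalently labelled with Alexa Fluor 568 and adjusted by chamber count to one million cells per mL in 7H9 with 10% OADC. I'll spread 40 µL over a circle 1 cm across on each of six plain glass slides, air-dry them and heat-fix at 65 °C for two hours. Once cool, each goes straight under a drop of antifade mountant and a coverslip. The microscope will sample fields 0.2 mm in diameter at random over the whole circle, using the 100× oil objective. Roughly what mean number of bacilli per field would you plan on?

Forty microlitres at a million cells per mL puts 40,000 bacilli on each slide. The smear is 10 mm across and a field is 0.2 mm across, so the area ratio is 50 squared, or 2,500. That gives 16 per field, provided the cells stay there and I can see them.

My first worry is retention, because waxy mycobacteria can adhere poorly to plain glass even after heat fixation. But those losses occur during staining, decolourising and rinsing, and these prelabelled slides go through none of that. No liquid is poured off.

The mountant might shift a few loose cells, but that single drop stays on the slide under the coverslip. Even weakly attached bacilli therefore remain to be counted, and I have no grounds for a substantial discount.

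Could they be present but invisible? The dye is robust and covalently attached, so it should survive 65 °C, and labelled rods should stand out against the dried medium. Viability doesn't matter, because the chamber count measured cells, and declumping means I am counting the same objects at both stages. With a doubling time of about three hours, there should be little growth before the drop dries.

Drying may carry cells towards the rim. That would bias a scan of the centre, but my fields are drawn at random over the whole circle, so uneven deposition widens the scatter without changing the expected mean. It does affect how many fields I need, so I will use the spread on the first slide to set that number.

I would prepare the slides as described and plan on about 16 bacilli per field, or roughly 1,600 per hundred fields. I am fairly confident of that within ordinary chamber counting and pipetting error.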